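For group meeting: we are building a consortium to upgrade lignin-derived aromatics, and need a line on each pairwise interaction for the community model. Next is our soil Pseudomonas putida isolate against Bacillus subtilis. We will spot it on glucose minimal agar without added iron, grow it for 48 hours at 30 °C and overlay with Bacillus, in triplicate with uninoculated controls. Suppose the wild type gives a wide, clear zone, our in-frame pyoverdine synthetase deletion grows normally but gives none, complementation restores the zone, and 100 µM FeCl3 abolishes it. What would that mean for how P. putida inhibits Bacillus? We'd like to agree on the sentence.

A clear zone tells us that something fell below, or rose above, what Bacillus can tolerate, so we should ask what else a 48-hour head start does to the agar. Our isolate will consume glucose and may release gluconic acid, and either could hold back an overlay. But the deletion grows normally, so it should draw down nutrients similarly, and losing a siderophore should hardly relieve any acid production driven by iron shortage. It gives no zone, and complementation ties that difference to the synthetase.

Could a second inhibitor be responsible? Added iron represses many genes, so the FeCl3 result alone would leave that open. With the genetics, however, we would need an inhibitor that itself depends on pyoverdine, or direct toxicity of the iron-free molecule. Would any of our plates look different if there were such an inhibitor? A compound that needs the synthetase, or is made in response to pyoverdine signalling, would be absent from the deletion and restored in the complement. Added iron would remove it too, by repressing that same pathway. We would see exactly the same four results, so the iron plate gives no independent confirmation of which molecule acts. Sequestration is plausible, but naming it risks crediting pyoverdine with another compound's effect.

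Our sentence should be: "Our P. putida isolate inhibits B. subtilis on glucose minimal agar in a manner requiring low iron and an intact pyoverdine synthetase gene, and the inhibitor remains unidentified." To say more, we would have to show that purified pyoverdine gives comparable inhibition at the level the colony produces and loses it when loaded with iron. We should also then compare a few low-iron media, since abundant pyoverdine without activity would argue that it is insufficient.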